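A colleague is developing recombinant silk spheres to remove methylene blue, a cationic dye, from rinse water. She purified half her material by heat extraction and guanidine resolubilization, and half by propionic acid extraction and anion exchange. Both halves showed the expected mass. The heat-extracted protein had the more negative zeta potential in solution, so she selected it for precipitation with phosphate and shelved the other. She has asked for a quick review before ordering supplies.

The shelved stock could be the better adsorbent. Dye binds to assembled particles, and their charge ranking can be opposite to that of the dissolved proteins. Acid-extracted silk that has bypassed guanidine can form porous spheres with roughly double the negative zeta potential and over half again the doxorubicin uptake. Support for this is narrow, so she needs to confirm the direction for her silk and dye.

She should salt out both stocks at equal concentration, using ten volumes of 2 M potassium phosphate at pH 8. She should then compare the washed spheres by electron microscopy and by zeta potential in 10 mM NaCl.

The deciding test is to leave 1 mg of each overnight in 1 ml of 25 µg/ml dye. Uptake equals (starting concentration − supernatant concentration) × volume / sphere mass. Net-neutral rhodamine B belongs in parallel tubes, because an advantage confined to methylene blue points toward electrostatics.

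Precipitating the acid stock and redissolving it in guanidine thiocyanate should remove differences in size and texture, but she cannot assume any uptake advantage would survive.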